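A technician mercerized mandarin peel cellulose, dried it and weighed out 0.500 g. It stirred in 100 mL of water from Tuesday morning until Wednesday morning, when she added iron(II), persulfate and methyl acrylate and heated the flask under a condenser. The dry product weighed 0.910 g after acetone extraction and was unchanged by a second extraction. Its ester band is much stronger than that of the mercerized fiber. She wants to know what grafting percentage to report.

Report 82%, using the ordinary mass calculation. The product consists of starting fiber plus attached polymer, since repeated extraction has removed the loose material and the stronger ester band supports grafting. The polymer therefore weighs 0.910 − 0.500 = 0.410 g, and 100 × 0.410 / 0.500 = 82%.

Mercerized cellulose can graft very poorly when reacted straight from dry, probably because its pores have closed. Hers had already spent a day in water, so that concern does not apply, and she can keep her procedure as it is.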